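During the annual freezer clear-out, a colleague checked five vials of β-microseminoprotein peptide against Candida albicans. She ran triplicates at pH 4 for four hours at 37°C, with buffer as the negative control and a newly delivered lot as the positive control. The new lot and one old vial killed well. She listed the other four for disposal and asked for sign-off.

Disposal is premature. Those vials may hold intact peptide inhibited by trace calcium, which neither acidic buffer nor an active new lot rules out.

She should repeat the assay with each peptide premixed with equimolar EDTA, scoring killing against EDTA alone to allow for chelator toxicity. Vials that now perform like fresh peptide stay, labeled as requiring EDTA. Rescue is not guaranteed, so the rest get a twofold excess with a separate control. I would sign off only on repeated failures where the new lot with EDTA kills and EDTA itself does not.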